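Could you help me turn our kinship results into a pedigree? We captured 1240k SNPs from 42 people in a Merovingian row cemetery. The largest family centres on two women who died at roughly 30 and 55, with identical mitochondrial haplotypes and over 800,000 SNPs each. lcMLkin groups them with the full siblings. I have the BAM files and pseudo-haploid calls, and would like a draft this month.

Hold off on calling them sisters. Even excellent coverage can leave a mother and daughter in that cluster, because lcMLkin may overstate k0, the portion of the genome they don't share. I would treat all your first-degree pairs this way.

1. Where both exceed about 500,000 SNPs, put each BAM through GLIMPSE, then run ancIBD. Chart how many segments exceed 12 cM against their combined length. Expect nearly complete sharing in few pieces for parent and child, and about three quarters in more pieces for siblings.

2. Use your pseudo-haploid calls to trace mismatch rates along each chromosome, divided by the unrelated average. Enlarge 1 Mb windows until noise is well under 0.25 on that scale. A steady 0.75 means parent and child, while long plateaus at 0.5, 0.75 and 1 mean siblings.

3. Let matching answers overrule the cluster. Leave the type undecided if they differ.

4. If the women are mother and daughter, look for the one related to the father's family. The woman who died older could be the daughter.

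5. Check the draft against all remaining relationships and runs of homozygosity.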